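Dear student,

A tumour biologist naturally assumes that plasmid from an endotoxin-free kit is just DNA. Yet even empty plasmid prepared this way can slow tumours in mice. A detergent wash removes most of that activity, so an undetected immune stimulant is probably responsible.

A microbiologist may similarly expect pure lactoferrin, a milk protein, to inhibit yeast at least as well as dairy powder does. It can be far weaker, probably because the powder carries active fragments. In each case, the named ingredient gets credit for a property of the preparation. This brings me to your plan.

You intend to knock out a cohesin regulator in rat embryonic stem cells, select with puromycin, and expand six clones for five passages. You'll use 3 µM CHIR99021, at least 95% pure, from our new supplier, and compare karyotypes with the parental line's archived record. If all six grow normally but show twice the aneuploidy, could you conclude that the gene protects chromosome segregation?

Your clones and that record would differ in reagent source as well as genotype. Like the plasmid and the powder, your inhibitor may carry an activity of its own, and your gene would get the credit. Six clones fed from one bottle cannot exclude that.

So you couldn't yet. Changing CHIR99021 supplier can by itself double aneuploidy in these cells within about three passages, despite similar purity and normal growth. Impurities are suspected, but there is no proven way to wash the effect out. Before targeting, split a karyotyped parental vial between both products for at least three passages, and score about 55 metaphases each, blind. Keep your working cells in the old product meanwhile. Then grow knockouts and unedited control clones together in one lot that has passed.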